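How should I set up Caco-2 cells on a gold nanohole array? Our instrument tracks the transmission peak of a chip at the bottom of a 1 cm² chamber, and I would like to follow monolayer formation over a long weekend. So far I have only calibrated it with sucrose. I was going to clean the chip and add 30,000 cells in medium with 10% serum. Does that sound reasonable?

Your peak shifts when cell material displaces medium immediately above the gold, so loosely attached cells contribute little. Rather than trusting serum, cover the chip with 100 µg/mL polyethyleneimine for two hours at 37°C, which encourages spreading. The free polymer is toxic, so wash twice with sterile water before taking your baseline in medium. Also double your cells: 20,000 per standard 0.32 cm² well scales to roughly 60,000 in your chamber, and half that risks a sparse signal. This advice comes from nanocups, and labs disagree, so test an uncoated chip alongside.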